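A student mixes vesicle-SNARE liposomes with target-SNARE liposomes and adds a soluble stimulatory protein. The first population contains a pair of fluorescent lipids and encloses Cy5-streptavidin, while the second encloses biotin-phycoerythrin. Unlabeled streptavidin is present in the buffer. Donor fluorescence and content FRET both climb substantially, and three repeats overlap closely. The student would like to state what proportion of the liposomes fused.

**1. Do these controls justify stating a proportion?**

No. Repeats establish precision, and external streptavidin excludes signal from leaked contents. Neither shows whether the amplitudes depend on which partner was given which probes. That dependence can be large, notably for neuronal SNAREs stimulated by synaptotagmin-1 C2AB.

**2. What should the student do next?**

The student should build the mirror-image pair, giving the target-SNARE liposomes the fluorescent lipids and Cy5-streptavidin, and the vesicle-SNARE liposomes biotin-phycoerythrin. Batches with the same SNAREs must match in size, lipid concentration, protein incorporation and probe spectra. Both pairs are then run side by side under every condition, using several independent preparations.

**3. How should the outcome be read?**

Each arrangement gets its own reported result. A gap exceeding preparation variability means that neither result, nor the mean, measures how much fusion occurred. Dye transfer without fusion and repeated fusion by an active subset are plausible but unproven causes. Matching results support fusion, although a proportion still requires calibration of both readouts. No universal correction can replace this comparison.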